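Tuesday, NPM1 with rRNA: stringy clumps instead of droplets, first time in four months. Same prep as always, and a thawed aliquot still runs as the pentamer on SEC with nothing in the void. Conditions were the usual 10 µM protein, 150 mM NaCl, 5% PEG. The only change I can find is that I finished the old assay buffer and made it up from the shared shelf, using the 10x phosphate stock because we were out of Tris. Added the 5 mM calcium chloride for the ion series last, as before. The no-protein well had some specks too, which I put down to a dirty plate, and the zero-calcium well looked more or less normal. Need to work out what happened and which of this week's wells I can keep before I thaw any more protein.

This is almost certainly calcium phosphate. I added 5 mM calcium to phosphate buffer, which is plenty to precipitate it, and the solid probably collected the rRNA and NPM1 into strings. That explains both the specks without protein and the nearly normal zero-calcium well. SEC says the prep is fine.

I can confirm it without thawing anything: make the phosphate buffer with PEG, with and without 5 mM calcium, alongside Tris or HEPES with calcium, and look in a clean plate after 15 minutes. Only phosphate plus calcium should form specks, and 10 to 20 mM EDTA at neutral pH should clear them. If specks appear without calcium, I'll check the shared stock and plate for contamination.

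Wells made with the old Tris buffer can stay. Everything with phosphate and added calcium goes, even if it looks fine, because the free calcium is unknown. The zero-calcium phosphate wells are useful as a qualitative check, but can't be the baseline for a Tris series. Any well whose buffer I can't trace gets repeated.

Next I'll borrow or order Tris and remake the buffer at the usual pH, filtered and labelled. HEPES also works, provided I rerun the whole series in it. Once the calcium blank stays clear, one aliquot will cover 0 and 5 mM calcium before I commit to the rest.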